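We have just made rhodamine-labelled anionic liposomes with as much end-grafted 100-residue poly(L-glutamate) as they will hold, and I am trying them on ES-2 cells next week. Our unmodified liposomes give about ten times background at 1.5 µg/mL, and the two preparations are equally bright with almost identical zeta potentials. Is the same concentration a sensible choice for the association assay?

Provisionally plan for 15 µg/mL. Despite matching charge, dense poly(L-glutamate) grafts can reduce association roughly tenfold, leaving you near twice background. Adsorbing the polymer over poly(L-arginine) can increase it tenfold instead. Evidence for both is limited to one ovarian line, and grafted hyaluronan can enhance uptake in CD44-rich liver cancer cells, so every coating needs checking in yours. Compare unmodified liposomes at 1.5 µg/mL with grafted ones at 1.5, 4.5, 15 and 30. Subtract autofluorescence and interpolate the matching dose, provided viability and wash background remain acceptable.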